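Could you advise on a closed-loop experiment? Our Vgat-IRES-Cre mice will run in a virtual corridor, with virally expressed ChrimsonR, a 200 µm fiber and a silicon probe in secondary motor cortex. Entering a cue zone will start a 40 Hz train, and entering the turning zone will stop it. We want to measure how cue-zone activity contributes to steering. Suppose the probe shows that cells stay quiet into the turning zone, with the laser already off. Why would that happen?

Fast ChrimsonR trains do leave this cortex inhibited beyond the end of illumination, and triggering them by position does not change that. The reason is unsettled. The network may be slow to recover, or the opsin may keep GABAergic cells spiking well after each flash. Neither possibility has been tested, and seeing quiet cells on your probe would not choose between them.

The consequence is that a steering deficit arising in the turning zone could be blamed on the cue zone.

Turn the rate down. With high-titer virus and two months or more of expression, 10 Hz fully suppresses neighboring cells, using 2 ms, 635 nm pulses at 2 mW out of the patch cable.

Since you have a probe, confirm this in your awake mice. Mix dark trials with 5, 10, 20 and 40 Hz trains lasting one zone crossing, about 20 apiece, spaced for complete recovery. Set aside units driven by light, then compare the others with dark trials during and after the train. Put the slowest rate that silences fully and releases promptly into your controller.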